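About a week into a skin infection, a mouse's ear can fill with cells that look like macrophages and carry several macrophage markers. An extra stain reveals Ly6G, a neutrophil marker, and they probably have a different origin. Without that stain, their protective work would be attributed to macrophages.

More generally, unfamiliar conditions can bring out cells that a marker's original validation never encountered.

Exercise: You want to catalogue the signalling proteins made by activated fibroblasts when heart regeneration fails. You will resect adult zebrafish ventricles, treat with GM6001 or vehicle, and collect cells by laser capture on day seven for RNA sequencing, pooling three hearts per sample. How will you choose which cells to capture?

Solution: The selection rule determines whose products enter the catalogue, and an imported rule may admit strangers. Choosing Acta2, as in mammalian hearts, would repeat the skin error. Like the Ly6G-bearing cells, the extra interstitial Acta2-positive cells under GM6001 look convincing but fail an independent test: they lack a col1a2 fibroblast reporter. Their signals would be listed as fibroblast products.

Unlike in skin, adding a stain to subdivide the positives is not enough, because fibroblasts in regenerating hearts activate without detectably inducing acta2. Do not use it to define activated or "myofibroblast-like" cells. Capture col1a2 reporter-positive cells that are negative for fli1a, thereby excluding endocardium. Collect the same population from uninjured hearts, and verify activation by checking for increased postnb and fn1a/b.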